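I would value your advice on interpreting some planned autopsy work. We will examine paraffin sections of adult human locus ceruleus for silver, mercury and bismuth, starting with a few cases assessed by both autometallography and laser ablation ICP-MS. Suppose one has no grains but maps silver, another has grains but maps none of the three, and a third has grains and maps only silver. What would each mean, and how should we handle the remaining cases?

All three patterns occur, and none implies a failed assay.

The first is common. About half or more of unstained cases map one of these metals, with silver leading. Accept the signal if it follows the anatomy, exceeds a processing blank and shows silver-107 and silver-109 at their natural ratio.

The second still counts as having stainable deposits. They might lie below the ablation detection limit, or the sections might have sampled different neurons.

The third makes silver a candidate for the grains, which could nevertheless contain mercury too scarce to map. Have staff trained in cyanide safety remove silver from an adjacent section with potassium cyanide, then repeat the stain. Disappearance of the grains favors silver, whereas survival indicates mercury or bismuth.

As your first two examples illustrate, letting either technique select cases for the other would discard positives. For the remainder, cut adjacent sections, find the nucleus on the stained one and ablate the same side on its partner. Do this for every case.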